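Immunologists stain intact T cells to follow how much of the receptor TIM-3 they carry. As cultures age, that signal can drop even though the cells contain more receptor, because much of it is inside, beyond the antibody's reach. A stain reports only the part of a specimen that it can visit.

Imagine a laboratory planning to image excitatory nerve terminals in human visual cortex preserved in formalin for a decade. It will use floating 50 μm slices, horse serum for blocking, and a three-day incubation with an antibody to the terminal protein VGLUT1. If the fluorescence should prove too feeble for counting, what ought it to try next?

Once again, the probe starts outside and most of its targets lie within, so limited access could pass for scarcity. The barrier here is chemically cross-linked tissue, which may slow the antibody or use it up. Blaming a decayed target could mean abandoning good material.

Detergent opens cell membranes, but these slices can stain poorly even after it. The next move is another helping of antibody, which often works without heating the tissue or making it transparent. Dim the natural glow of new slices with 18–24 hours of ultraviolet light. Then give two 72-hour rounds of fresh primary antibody at an ordinary 1:200 dilution and 4 °C. Add a third if needed, and switch antibodies only if that fails.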